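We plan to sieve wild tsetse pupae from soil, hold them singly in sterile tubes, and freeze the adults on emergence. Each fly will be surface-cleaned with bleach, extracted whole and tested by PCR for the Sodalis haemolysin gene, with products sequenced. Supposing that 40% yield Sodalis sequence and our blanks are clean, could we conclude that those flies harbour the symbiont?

Amplification of some soil bacterium is the obvious worry, but your sequencing answers it.

A subtler issue is that whole-body extracts count material passing through an animal as part of it. In trapped tsetse, swallowed trypanosome DNA reportedly lingers for up to eight days in abdomens, against 24 hours in heads. That is why surveys of adults should use the head and proboscis, which yield both trypanosomes and Sodalis.

Such inflation requires a blood meal, however, and flies frozen on emergence have never taken one. You could conclude that the positive flies harbour Sodalis acquired before adulthood. Extract them whole as planned, and report 40% detectable carriage at emergence.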